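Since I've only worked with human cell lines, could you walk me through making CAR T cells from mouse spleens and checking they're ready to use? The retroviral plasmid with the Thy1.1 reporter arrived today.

The usual route is to make ecotropic retrovirus, transduce T cells a day after activation and use them around day 5. Timing matters most, because the virus needs dividing cells. Get animal and biosafety approvals in place, and use Thy1.2 donors, such as ordinary C57BL/6 mice.

1. Two days before taking spleens, transfect a 70% confluent 10 cm dish of Plat-E cells with about 10 µg plasmid. Alternatively, use 293T cells with pCL-Eco. Collect virus at 48 and 72 hours, filter at 0.45 µm and keep it cold.

2. On day 0, mash a spleen through a 70 µm strainer and isolate T cells by negative selection, expecting 10 to 20 million. Use RPMI with 10% serum, glutamine, HEPES, pyruvate and 50 µM beta-mercaptoethanol, which mouse T cells need.

3. Activate at one million cells per mL with mouse CD3/CD28 beads at 1:1 and 50 to 100 IU/mL human IL-2. Coat untreated 24-well plates overnight with 20 µg/mL RetroNectin.

4. On day 1, block and rinse the plates, then spin on 1 mL virus per well at 2,000 g for two hours at 32°C. Replace it with a million cells in medium with IL-2 and spin at 400 g for 10 minutes. Keep some untransduced controls.

5. Remove beads on day 3 and split daily to about one million per mL. Switching to IL-7 and IL-15 at 5 to 10 ng/mL helps survival for transfer.

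6. On day 4, stain for viability, CD4, CD8, Thy1.1 and the CAR itself. Coculture overnight with antigen-positive and antigen-negative targets at effector ratios of 3:1, 1:1 and 1:3, measuring killing and interferon-gamma.

I'd call them ready at over 80% viability and at least 30% CAR-positive, with antigen-specific activity clearly above untransduced cells. Use them by day 7, as they fade quickly. If transduction disappoints, test the virus on NIH 3T3 cells, since ecotropic virus won't infect your human lines. Good infection there points to poor T cell activation.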